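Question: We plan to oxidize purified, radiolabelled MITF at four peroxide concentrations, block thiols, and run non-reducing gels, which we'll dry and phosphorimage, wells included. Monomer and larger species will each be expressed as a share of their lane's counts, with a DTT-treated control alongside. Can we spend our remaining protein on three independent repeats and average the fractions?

Best answer: Uneven loading is the standard objection, but your within-lane fractions cancel it. You are also reading a shrinking band as a shrinking population, which can fail when detection depends on reaching a site that treatment may conceal. An antibody loses sight of ADAM10 on apoptotic cells, probably because the membrane obstructs that part of the protease. On immunoblots, much oxidized MITF can remain at monomer size, probably masked, so complexes are overestimated unless the lane is reduced after separation on a diagonal gel.

All of that requires a probe that has to bind. Your signal comes from radioactive decay, which oxidation cannot alter, so monomer is counted whatever its chemical state.

Yes, put the protein into repeats. Set up each oxidation series independently, keep exposures within the linear range, subtract background, and plot the individual fractions with their mean at each concentration.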